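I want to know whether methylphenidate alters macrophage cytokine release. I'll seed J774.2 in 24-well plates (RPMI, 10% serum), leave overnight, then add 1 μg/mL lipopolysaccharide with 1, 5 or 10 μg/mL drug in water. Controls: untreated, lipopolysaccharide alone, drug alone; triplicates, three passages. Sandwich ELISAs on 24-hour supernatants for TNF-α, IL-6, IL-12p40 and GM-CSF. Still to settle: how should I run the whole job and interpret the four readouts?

Let's start with the dose. We are adding roughly 4 to 40 μM methylphenidate, and we should ask whether that could lower cytokines just by killing cells. To explain a halving, it would need to remove around half the producing cells, and early enough to matter, since much of the TNF-α appears within hours. That is unlikely for this drug at these concentrations, and a loss of a few percent would barely register. A viability reading on the harvested wells will document this.

Next we consider assay range. Lipopolysaccharide should give abundant TNF-α and IL-6 and probably measurable IL-12p40, whereas GM-CSF may be low. That affects our dilutions, and a cytokine near the detection limit cannot demonstrate suppression.

So we can run the design as planned. We seed about 200,000 cells per well in 1 mL, rest them overnight, change the medium, and add lipopolysaccharide and freshly diluted drug together, matching the water volume in every well. At 24 hours we collect and spin the supernatants, freeze aliquots at −80 °C, and check viability. We pilot TNF-α and IL-6 at roughly 1:10 to 1:100, IL-12p40 neat and at 1:10, and GM-CSF neat. Then we compare each dose with lipopolysaccharide alone within each passage.

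TNF-α and IL-6 report the main inflammatory response, IL-12p40 reports the subunit shared by IL-12 and IL-23, and GM-CSF reports a myeloid growth and activation signal. A dose-related fall with preserved viability means suppressed release, a rise means enhancement, and a change in only some cytokines suggests selective modulation. Drug alone tells us whether it stimulates resting cells, which should otherwise stay near baseline. Whichever direction we find, it applies to this line at concentrations well above therapeutic plasma levels, which are roughly 10 to 40 ng/mL.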